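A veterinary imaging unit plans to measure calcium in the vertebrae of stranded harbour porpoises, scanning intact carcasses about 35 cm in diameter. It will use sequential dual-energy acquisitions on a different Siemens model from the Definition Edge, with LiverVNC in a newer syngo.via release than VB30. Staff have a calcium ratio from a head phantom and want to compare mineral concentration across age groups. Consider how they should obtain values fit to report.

**1. What is the usual approach, and what is wrong with it?**

The usual approach is to enter the calcium ratio and keep the defaults, which leaves an iodine beam-hardening correction running. That correction assumes a head-sized ratio and applies iodine's size dependence, which is stronger than calcium's. On a Definition Edge with VB30, abdomen-sized sequential 80/140 kV scans consequently retain calcium after subtraction and underestimate it by about one fifth. Split-filter values can hit either limit of the HU scale. Neither noise reduction nor simply substituting a body ratio cures this.

**2. What alternative should the unit prepare?**

It should deactivate the correction and supply a ratio of its own. To obtain one, staff scan 50, 100 and 300 mg/ml calcium in a porpoise-sized phantom with the intended technique, and fit a line to low-energy HU against high-energy HU. The slope is the ratio. Much smaller carcasses need their own calibration. The value cannot be guessed from the head measurement, since on a single scanner it can grow with size in sequential mode and shrink in split-filter mode.

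**3. How should the unit decide which settings to use?**

The remedy has been demonstrated on the Edge with VB30, in 20 and 35 cm phantoms at 50–300 mg/ml, so this different system needs a test. Staff should set an HU tolerance and make a second scan of the three inserts alongside a calcium-free control of the same base material. They read the control in the ordinary mixed image, because decomposition might distort it as well. They then process the scan twice, once as usual and once with the correction off and the fitted ratio.

If the usual virtual non-calcium values agree with the control, they keep their settings. If both versions fail, they trust neither. If only the matched version agrees, they adopt it for the porpoises.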